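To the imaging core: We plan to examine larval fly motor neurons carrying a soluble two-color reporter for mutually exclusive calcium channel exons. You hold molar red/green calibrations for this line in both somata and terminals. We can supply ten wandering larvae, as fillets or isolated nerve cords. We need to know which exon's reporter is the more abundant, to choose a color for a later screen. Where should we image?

Reply: Choosing one spot to represent an extended cell can matter, because a mixture may have different proportions in different places. For reporters of mutually exclusive exons in one fly calcium channel gene, terminals show a more lopsided ratio than somata, and the reason is unknown. Anyone wanting the size of the preference would get two answers.

You need only its direction. The shift widens the lead of the exon that is already ahead, so it may well occur in your larvae without changing your choice.

Either compartment will therefore serve, and you can bring whichever preparation you find easier. We'll image that one site, subtract background, apply its existing calibration, and tell you which reporter is in the majority.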